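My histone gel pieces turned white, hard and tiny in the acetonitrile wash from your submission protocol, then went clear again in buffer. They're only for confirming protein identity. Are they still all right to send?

Yes, they're fine to send. Acetonitrile draws water out of the gel, making the pieces white, hard and tiny, and buffer swells them clear again. The histones stay trapped inside throughout, so identification won't be affected.

Finish the protocol as written and send each band in its own labeled, tightly closed tube. If there's another acetonitrile step, watch that the shrunken pieces don't leave with your pipette tip. Put the species and "histones" on the submission form, since trypsin cuts histones into very short peptides and we may adjust the digest or search.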